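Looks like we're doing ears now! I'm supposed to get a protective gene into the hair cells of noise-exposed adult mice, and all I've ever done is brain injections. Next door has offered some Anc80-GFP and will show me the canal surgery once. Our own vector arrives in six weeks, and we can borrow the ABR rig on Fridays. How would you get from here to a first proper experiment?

Spend the six weeks showing that you can inject without damaging hearing and produce a consistent noise lesion. Anc80 transduces adult inner hair cells well, but outer hair cells less reliably, especially basally, where noise does most damage.

- This week, confirm animal approval, film the demonstration and practice on cadavers with dye. Choose CBA/CaJ mice, since C57BL/6J lose hearing early.
- In weeks two and three, inject about six mice through the posterior canal with 1 µl over five to ten minutes. Seal carefully, as leaks are a common failure. Record ABRs at 8, 16 and 32 kHz beforehand and two weeks afterward.
- Meanwhile, pilot noise in separate mice, starting around 100 dB SPL, 8 to 16 kHz, for two hours. Increase the level if you need permanent loss, judged at two weeks.
- By week six, count GFP-positive hair cells in myosin VIIa-stained whole mounts. Aim for surgical threshold shifts within 10 dB. If outer cell coverage is inadequate, reconsider the capsid.

When your vector arrives, confirm hair cell expression by antibody or RNAscope in a few noise-exposed mice, since GFP in healthy ears may not predict a different cargo in damaged ones.

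Then compare your vector with a control in roughly ten mice each, randomized and blinded. Inject three weeks before noise to test protection, or afterward for rescue. Expose on Thursdays, so that days 1 and 15 fall on Fridays. Use separate control animals, because vector can reach the opposite ear.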